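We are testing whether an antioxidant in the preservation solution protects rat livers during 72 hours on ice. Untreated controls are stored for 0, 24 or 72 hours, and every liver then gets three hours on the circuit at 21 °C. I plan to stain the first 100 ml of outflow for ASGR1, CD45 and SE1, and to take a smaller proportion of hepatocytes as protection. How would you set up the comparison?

Change the sample, or real protection could look like harm. Severe injury delays the appearance of intact hepatocytes, so an additive that reduces it to moderate injury could raise their share in the first outflow severalfold.

Divert that 100 ml and recirculate about 400 ml for the full three hours. Sample the mixed reservoir before flushing, and compare 100 × hepatocytes / all nucleated cells between groups. Because the supporting evidence is slight, verify that your untreated controls rise in storage order before interpreting a lower share as protection.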